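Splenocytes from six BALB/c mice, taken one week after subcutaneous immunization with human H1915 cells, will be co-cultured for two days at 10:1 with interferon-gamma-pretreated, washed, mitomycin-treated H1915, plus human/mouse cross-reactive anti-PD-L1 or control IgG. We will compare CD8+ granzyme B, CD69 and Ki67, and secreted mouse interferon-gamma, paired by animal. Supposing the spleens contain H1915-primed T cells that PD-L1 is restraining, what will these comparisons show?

Let's imagine we get a misleading result with a perfectly normal IgG control, and work backwards. One possibility is that the antibody activates T cells regardless of antigen. But PD-L1 blockade removes a brake on receptor signalling and supplies little stimulus itself. Background from culture conditions appears in both arms, so we would need substantial antibody-specific activation, perhaps from endotoxin, to mimic the response. That is unlikely with clean, matched antibodies.

Could we instead miss the response because mouse T cells recognise human HLA poorly? We are using whole splenocytes, so mouse antigen-presenting cells are there to present H1915 proteins on mouse MHC. Our antibody blocks PD-L1 on those cells as well as on the tumour, so either route of recognition can benefit. This limits what we can say about where the antibody acts, but it should not reverse the result.

We might also worry about pretreatment carrying over. Washing removes most free mitomycin and interferon-gamma, and human interferon-gamma has essentially no activity on mouse cells and should not register in a mouse-specific assay.

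Given primed cells restrained by PD-L1, we should see more CD8+ cells expressing granzyme B, CD69 and Ki67, and more secreted mouse interferon-gamma, with anti-PD-L1 than in each animal's IgG culture. The shifts may be modest because only some splenic T cells are responders, and CD4+ and NK cells can contribute to the cytokine. We can read this as an enhanced response in the H1915 co-culture, although claiming specificity for H1915 over other human cells would need another target line.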